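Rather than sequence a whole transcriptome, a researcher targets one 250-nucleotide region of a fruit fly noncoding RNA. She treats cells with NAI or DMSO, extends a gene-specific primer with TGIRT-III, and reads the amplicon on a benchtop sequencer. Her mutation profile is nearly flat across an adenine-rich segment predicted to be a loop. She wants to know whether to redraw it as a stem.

Question 1: Does the flat profile establish pairing?

No. Adenine responds strongly in other SHAPE protocols but can respond least with NAI and TGIRT-III. Targeting one amplicon changes neither reagent nor enzyme.

Question 2: What should she calculate?

Before normalizing, she should divide adenine's mean increase (NAI minus DMSO) by that of the other bases, then reassess the segment without adenines.

Question 3: How can she check this provisional expectation?

She can probe ribosomal RNA identically. If accessible, unpaired adenines also trail other unpaired bases, she should suspect the assay.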